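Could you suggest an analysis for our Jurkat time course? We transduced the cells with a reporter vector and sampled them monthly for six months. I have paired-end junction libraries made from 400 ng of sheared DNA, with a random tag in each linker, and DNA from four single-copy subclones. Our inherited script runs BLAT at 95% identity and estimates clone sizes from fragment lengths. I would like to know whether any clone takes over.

Realign with BWA-MEM without a whole-read identity cutoff, and count your linker tags as unique molecular identifiers (UMIs). Every read from a clone crosses the same flank. If that flank disagrees with the reference, the 95% rule can discard nearly all of them, hiding the very takeover you are looking for.

Save the tags before trimming. Keep alignments with at least 60 aligned bases and an exact match at the first three genomic bases. Demand high mapping quality in repeats, list ambiguous hits separately, and merge positions within about seven bases.

A clone's share is its site's distinct UMIs divided by the sum across sites. Compute read and length fractions alongside it. A winning clone runs out of new shear lengths, so its length estimate stays low even after statistical correction.

Evidence for these failures comes from one cell line, so test your own. Each subclone should give one major site. Dilute one into polyclonal DNA across 0–100%, including 50% and 75%, choose the settings with the lowest mean squared error, and use them for all six months.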